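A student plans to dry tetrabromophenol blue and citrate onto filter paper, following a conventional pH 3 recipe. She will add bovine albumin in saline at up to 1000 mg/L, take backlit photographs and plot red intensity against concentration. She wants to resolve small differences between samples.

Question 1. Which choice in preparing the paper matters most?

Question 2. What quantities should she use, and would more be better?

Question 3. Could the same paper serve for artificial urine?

Answer 1. Raise the buffer to pH 4. The calibration becomes two to three times steeper than at pH 3, with a slightly poorer linear fit.

Answer 2. She should deposit 5–10 mM dye and 250 mM citrate separately. Excess citrate flattens the response in saline.

Answer 3. No, that buffered sample reads falsely high on it. It needs pH 3, or 500 mM citrate at pH 4, and either must be checked with spiked samples. For her saline samples, she should use 250 mM at pH 4.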